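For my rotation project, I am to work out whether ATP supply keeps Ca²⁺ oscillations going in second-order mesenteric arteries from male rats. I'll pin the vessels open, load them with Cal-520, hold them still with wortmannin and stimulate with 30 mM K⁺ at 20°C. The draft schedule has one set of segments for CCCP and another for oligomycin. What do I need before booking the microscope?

I should test both inhibitors with and without MitoTEMPO, an antioxidant that targets mitochondria. That means booking time for six groups: vehicle, 10 µM MitoTEMPO, 1 µM oligomycin, 1 µM CCCP, and each inhibitor plus MitoTEMPO. All get a baseline and an equally timed second recording, and the first two groups must go on oscillating.

The draft would let me mistake two mechanisms for one. At least some of oligomycin's suppression in these vessels comes from a rise in reactive oxygen species (ROS). MitoTEMPO blunts it, whereas CCCP inhibits just as strongly as before. Since the picture changes from lab to lab, I have to see how our vessels respond. I'll order a total ROS indicator too, because superoxide measurements alone can overlook the rise.

Recovery exceeding the antioxidant's own effect means I can't call that share ATP dependent. With no recovery, I'll make sure ROS were really held down. I'll reserve matched segments now and measure their ATP if either drug keeps inhibiting despite MitoTEMPO.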